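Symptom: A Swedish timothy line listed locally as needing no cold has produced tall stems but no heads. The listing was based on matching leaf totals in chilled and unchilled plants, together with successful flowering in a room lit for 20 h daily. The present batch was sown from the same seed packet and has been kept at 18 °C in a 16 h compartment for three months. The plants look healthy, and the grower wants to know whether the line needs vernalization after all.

Likely cause: The line may require cold at 16 h. Northern timothy can bypass that need under 20 h days, and matching leaf totals never ruled it out, because counts in this species often miss even a complete dependence on chilling. The tall shoots may simply be elongating tillers, which have palpable nodes but vegetative tips.

Check: Split several shoots and inspect their apices. Then give fresh vegetative plants 0, 2, 10, 12 or 15 weeks of short days at 4–6 °C, alongside known northern and southern lines. Bring all groups into 15–20 °C on one date, under 16 h, with an extra set under 20 h. Follow heading for about 100 days, including failures, and tally generative main and side tillers separately.

Remedy: If only chilled plants head at 16 h, relabel the line "cold-requiring at 16 h" and note its 20 h behaviour separately. Chill future batches for the duration at which heading date and generative percentages level off. Evidence for these settings is limited, so confirm the outcome in a second run.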